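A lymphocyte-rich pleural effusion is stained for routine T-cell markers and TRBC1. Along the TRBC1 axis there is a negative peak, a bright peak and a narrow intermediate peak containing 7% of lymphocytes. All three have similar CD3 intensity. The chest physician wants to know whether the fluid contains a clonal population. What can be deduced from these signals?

Each αβ T cell uses either TRBC1 or TRBC2, and its descendants inherit that choice. Clonality therefore predicts a shared isoform.

Measured fluorescence, however, reflects both expression and staining behaviour. Intermediate TRBC1 signal can come from a clone of either isoform or, commonly, from artefact in benign cells. One channel cannot distinguish these, so this peak is indeterminate.

It follows that we must stain both isoforms together, gating on other markers to avoid selecting the answer. With at least 200 events, restriction means TRBC2/TRBC1 above 85/15 (5.7) or below 15/85 (0.18).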